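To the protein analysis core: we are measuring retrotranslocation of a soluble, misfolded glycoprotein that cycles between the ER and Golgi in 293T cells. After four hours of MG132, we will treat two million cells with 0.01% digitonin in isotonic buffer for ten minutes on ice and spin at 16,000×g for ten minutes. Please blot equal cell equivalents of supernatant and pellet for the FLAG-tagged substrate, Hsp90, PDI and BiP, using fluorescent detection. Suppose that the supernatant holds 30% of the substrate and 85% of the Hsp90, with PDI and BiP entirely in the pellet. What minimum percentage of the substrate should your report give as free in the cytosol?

We could be tempted to report 30%, or to divide by the 85% Hsp90 release and get about 35%. Both figures assume that everything in the supernatant came from the cytosol. Digitonin fractionation supports that assumption for an ER-resident substrate because the plasma membrane is rich in cholesterol, the ER has little, the ER pellets readily, and PDI and BiP share the substrate's compartment. We need to see how much of that carries over to a protein that travels.

Several things look sound. Equal cell equivalents and fluorescent detection should give us usable proportions, Hsp90 shows good permeabilisation, and the retained chaperones argue against ER rupture. MG132 could drive some cytosolic substrate into aggregates that pellet, but that would make us underestimate export, so it does not threaten a minimum.

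Our substrate, though, also occupies transport vesicles, the intermediate compartment and the Golgi. Small carriers can escape permeabilised cells and will not reliably sediment in ten minutes at 16,000×g. Golgi membranes also contain more cholesterol than the ER, so even mild digitonin might release some of their soluble contents. Either route would put substrate that never crossed a membrane in the living cell into our supernatant. PDI and BiP could miss both, because they sit overwhelmingly in the ER and only a trace is being retrieved at any moment.

Can we put a limit on that contribution? We have no measure of how much substrate lies beyond the ER, and four hours of blocked degradation could enlarge that pool. It might explain little of the 30% or all of it, and none of these four blots tells us which.

We should give no minimum above zero. The report should read: "30% of the substrate was recovered in the digitonin supernatant, with no detectable ER leakage; the fraction free in the cytosol is undetermined." Contamination from carriers or Golgi contents is an unproven risk, but we are confident these controls cannot exclude it.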